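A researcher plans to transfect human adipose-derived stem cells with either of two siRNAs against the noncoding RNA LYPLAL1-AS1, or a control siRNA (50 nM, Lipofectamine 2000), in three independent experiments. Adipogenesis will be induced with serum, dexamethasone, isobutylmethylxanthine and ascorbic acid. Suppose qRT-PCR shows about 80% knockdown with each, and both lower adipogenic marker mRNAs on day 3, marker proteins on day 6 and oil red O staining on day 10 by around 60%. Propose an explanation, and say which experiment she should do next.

If I imagine this conclusion turning out wrong despite good knockdown and a clean control, my first suspect is silencing of unintended transcripts. Neither qRT-PCR for the target nor a control siRNA would reveal that, and 50 nM is enough for seed-mediated repression. But two different sequences would each have to hit something needed for adipogenesis, and produce about the same 60% loss across mRNA, protein and lipid. Provided their seeds differ, that coincidence is much less likely than an effect of their shared target. Lipofectamine toxicity is a poor explanation too, since the control receives the same treatment.

What could both siRNAs share that the control cannot see? I think of the neighbouring gene, LYPLAL1. If both sites lay in sequence overlapping its transcript, their passenger strands could silence it directly. That requires overlap at both sites and efficient loading of both unwanted strands, so I consider it unlikely, and a sequence alignment would settle it. A change in LYPLAL1 caused by losing the antisense RNA would be a mechanism for the effect, and would leave the conclusion intact.

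My reading is therefore that LYPLAL1-AS1 promotes adipogenic differentiation in these cells. Since marker mRNAs are already down on day 3, I would propose that it helps establish the early PPARγ and C/EBPα programme, with reduced protein and lipid following from that. An early action also explains why transient knockdown still shows on day 10. These data don't identify its molecular partner.

Next, I would have her express an siRNA-resistant LYPLAL1-AS1 in knockdown cells, alongside empty vector, and repeat the same readouts while also measuring LYPLAL1. Restored differentiation would confirm specificity and show that the RNA can act in trans, justifying a pull-down for binding partners. Failure despite suitable expression and localisation would make local action at its own locus the next thing to test.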